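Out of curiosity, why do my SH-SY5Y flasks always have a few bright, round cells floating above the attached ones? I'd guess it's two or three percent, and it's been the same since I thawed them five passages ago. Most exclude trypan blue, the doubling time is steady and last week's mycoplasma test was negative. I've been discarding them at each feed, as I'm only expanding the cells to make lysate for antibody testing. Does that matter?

No, that doesn't matter, and you can keep discarding them. SH-SY5Y naturally grows as a mixture of attached and floating cells, and cells also round up and loosen their grip as they divide, which makes them look bright under phase contrast. A stable two or three percent that mostly exclude trypan blue, with steady growth and a negative mycoplasma test, is a healthy culture.

Some protocols spin the floaters down and return them to the flask, but losing so few will make no practical difference to your yield or antibody testing. Carry on and harvest at about 80% confluence. Just add the cold PBS rinse gently down the side of the flask, because the attached cells lift easily too.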